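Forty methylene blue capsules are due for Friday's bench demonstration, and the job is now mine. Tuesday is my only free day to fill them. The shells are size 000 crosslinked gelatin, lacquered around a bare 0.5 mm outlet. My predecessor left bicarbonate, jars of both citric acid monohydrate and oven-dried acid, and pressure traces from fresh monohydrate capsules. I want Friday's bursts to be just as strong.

The usual precaution is to choose the dried acid, but that can forfeit around three-fifths of the pressure. Without its water, gas forms slowly, and the wet outlet seemingly loses strength in the meantime.

I'll take the monohydrate jar. Tuesday's mixing, capsule sealing and foil heat-sealing all belong at 15–19% relative humidity, followed by room-temperature storage with no desiccant. Later firing is acceptable here. Otherwise I'd need dried acid with an enteric covering guarding the outlet as pressure rises. Since support is modest, I'll fire five spares on Tuesday and five early on Friday.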